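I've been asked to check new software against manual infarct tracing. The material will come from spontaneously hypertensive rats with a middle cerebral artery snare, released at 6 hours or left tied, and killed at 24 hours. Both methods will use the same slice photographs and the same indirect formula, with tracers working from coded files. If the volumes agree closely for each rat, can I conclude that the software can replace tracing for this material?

Tracers could be swayed by knowing the groups, but the files are coded.

I do notice late reversal sitting beside no reversal, which misleads if I assume that undoing an insult adds no damage. Release at 6 hours can give roughly 1.5 times the permanent infarct despite an earlier plateau. Labs report mixed results, so anyone comparing those groups should check it.

My comparison, though, is within each brain. If reflow enlarges a lesion, both methods get the same enlarged lesion to measure, and neither uses the permanent value as a limit. So yes, close agreement would support the switch. I'll plot each rat's difference against the mean of its two readings and report the limits of agreement as usual.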